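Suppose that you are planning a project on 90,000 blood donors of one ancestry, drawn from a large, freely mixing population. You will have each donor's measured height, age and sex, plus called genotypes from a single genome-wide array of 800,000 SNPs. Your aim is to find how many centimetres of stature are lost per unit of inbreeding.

**1. Score inbreeding as F_ROH, the fraction of the genome covered by long runs of homozygosity. How is that done?**

Take unimputed, unpruned autosomal genotypes. Drop SNPs below 5% minor allele frequency, and SNPs or donors above 3% missingness. Run PLINK with:

```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

A donor's total kilobases in runs, divided by 3,000,000, gives F_ROH. Regress height on it, adjusting for age, sex and at least ten principal components.

**2. What would F_UNI, which needs no tuning, give if its variance were three times as large?**

Expect about a third of the slope, since β_UNI/β_ROH ≈ var(F_ROH)/var(F_UNI). F_UNI includes scattered homozygosity that says little about height, possibly because the responsible recessive variants are mostly rare. The two measures diverge most in outbred groups such as these donors.

**3. Given that labs disagree in their findings, what should you check before reporting?**

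Obtain F_UNI with `--ibc` and model the measures individually and together, keeping the covariates fixed. The individual slopes should follow the variance ratio, and F_UNI should contribute little alongside F_ROH. Show both slopes if the check fails or is inconclusive. Short of clear contrary evidence, make F_ROH your headline estimate.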